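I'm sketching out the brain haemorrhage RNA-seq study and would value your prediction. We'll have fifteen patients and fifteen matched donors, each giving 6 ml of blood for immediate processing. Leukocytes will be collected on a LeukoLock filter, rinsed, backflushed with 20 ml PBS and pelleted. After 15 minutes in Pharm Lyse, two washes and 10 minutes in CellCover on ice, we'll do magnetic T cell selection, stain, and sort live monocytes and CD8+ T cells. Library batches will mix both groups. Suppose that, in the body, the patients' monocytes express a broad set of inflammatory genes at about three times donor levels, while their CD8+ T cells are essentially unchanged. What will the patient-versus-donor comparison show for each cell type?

The filter step catches my eye, because monocytes respond to contact with surfaces, and trapping and backflushing could switch on FOS, JUN, EGR1 and some cytokine transcripts. Could that hide your difference or invent one? To hide it, handling would have to drive a broad inflammatory programme so hard that donor cells caught up with patient cells. To invent one in the T cells, it would have to affect the two groups quite differently.

Neither seems likely here. The blood is processed immediately, contact with the filter is brief, and the cells are in preservative on ice after roughly an hour or less. That allows a response in the fastest genes, but gives little opportunity for a broad one. Both groups also get the same treatment, so most of any shift drops out of the comparison. A few quick responders, such as TNF or CXCL8, might show a somewhat compressed ratio, but that won't alter the overall picture.

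So I expect the patients' monocytes to show clear, coordinated upregulation of the inflammatory genes at around threefold, or a log2 fold change near 1.6. Fifteen per group should detect that for most reasonably expressed genes, and mixing the library batches keeps batch separate from diagnosis. The CD8+ T cells should show few or no significant genes after correction for multiple testing, with patients and donors overlapping on a principal component plot.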